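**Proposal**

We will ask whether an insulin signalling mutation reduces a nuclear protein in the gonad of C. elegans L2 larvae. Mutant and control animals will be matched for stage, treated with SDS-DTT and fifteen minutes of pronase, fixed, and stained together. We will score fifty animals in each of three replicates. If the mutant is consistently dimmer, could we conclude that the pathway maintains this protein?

**Review**

Your readout depends on a large probe entering two kinds of enclosed specimen after the same preparation. If one is less penetrable, it will read low in every replicate. Proteomics has a comparable difficulty: protein aggregated on beads gives fewer identifications after a cool overnight digest than after a rapid hot protocol, possibly because some stays out of the enzyme's reach. Here, a mutant that excludes antibody would suggest regulation where none exists.

At L1, strains with no reported cuticle defect need from 7 to 30 minutes of pronase, and occasionally resist even 30. The reason is unknown, and I can only suspect that L2s vary too. Please pilot both strains, inspect each tube every few minutes, and stop it when fragments and single cells begin increasing. Confirm that an unrelated nuclear antigen stains in the same animals. A real reduction should persist once both strains are demonstrably open.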